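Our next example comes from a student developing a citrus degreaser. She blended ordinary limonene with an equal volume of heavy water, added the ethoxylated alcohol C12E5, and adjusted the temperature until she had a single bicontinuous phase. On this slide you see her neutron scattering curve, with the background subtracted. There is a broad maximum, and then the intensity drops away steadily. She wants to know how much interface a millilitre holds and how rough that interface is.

Begin with the surfactant's headgroup, because that decides how far we can trust the tail. Had she used a bulky hydrogenous sugar surfactant, we would worry about extra high-q scattering, probably from the hydrated headgroup layer. It can make the fitted roughness too low and the area too high, and salt-free, charged di-rhamnolipid may leave no usable Porod region. But her surfactant is an ethoxylate. There is no sugar layer, and a single blurred step between oil and water is a suitable model.

So we proceed in the ordinary way. We fit I = Kq⁻⁴exp(−q²t²) beyond the peak and, as with any such fit, confirm that q⁴exp(q²t²)I lies flat. We integrate q²I over q to get the invariant Q. The area per volume is then πφ(1−φ)K/Q, where φ is the oil fraction of the two liquids. Her volumes are equal, so this becomes πK/(4Q).

Given that clean plateau, she reports the area and the roughness t with their normal uncertainties. She has no reason to withhold either or attach a headgroup caveat.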